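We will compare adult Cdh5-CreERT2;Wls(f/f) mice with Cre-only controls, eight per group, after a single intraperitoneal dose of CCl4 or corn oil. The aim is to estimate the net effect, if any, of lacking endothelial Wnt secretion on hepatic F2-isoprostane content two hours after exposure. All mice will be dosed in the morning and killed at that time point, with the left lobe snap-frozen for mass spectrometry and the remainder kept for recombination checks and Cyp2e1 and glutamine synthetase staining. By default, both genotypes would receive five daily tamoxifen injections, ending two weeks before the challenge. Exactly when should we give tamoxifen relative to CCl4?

I need an interval long enough for Wls deletion to take effect and for the acute effects of tamoxifen to fade. Recombination should be complete within days of the last injection. Existing Wls and secreted Wnts then have to turn over, followed by the products of hepatocyte beta-catenin targets. Two weeks should cover most of that, even if some long-lived glutamine synthetase lingers.

My strongest concern is Cyp2e1. Endothelial Wnts maintain its pericentral expression, and it converts CCl4 into the radical that starts lipid peroxidation. By two weeks, the knockouts may form fewer F2-isoprostanes simply because they activate less CCl4. That would undermine a study of repair after equal injury, and would argue for deleting after the challenge. But the aim here is the net effect of lacking endothelial Wnt secretion, and reduced bioactivation is part of that effect. Deletion after dosing could do nothing within two hours, while shortening the interval to preserve Cyp2e1 would give me a partly developed phenotype with more tamoxifen on board. The planned staining will help interpret whatever difference appears.

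Could residual tamoxifen create a difference by itself? It can affect hepatic metabolism and peroxidation, and an oil depot clears slowly, so I can't assume every trace is gone. However, levels should be far below their peak, both genotypes receive the same course, and both carry Cre. The corn oil groups will also reveal any baseline shift in isoprostanes. Waiting longer would buy little while allowing more secondary adaptation. Incomplete deletion could produce a misleading null, but the recombination checks and zonation markers already address that, and morning dosing with a fixed lobe limits circadian and regional variation.

I see no timing risk that justifies changing the default. I would give both genotypes the five daily injections on days −18 through −14, then CCl4 or corn oil on the morning of day 0.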